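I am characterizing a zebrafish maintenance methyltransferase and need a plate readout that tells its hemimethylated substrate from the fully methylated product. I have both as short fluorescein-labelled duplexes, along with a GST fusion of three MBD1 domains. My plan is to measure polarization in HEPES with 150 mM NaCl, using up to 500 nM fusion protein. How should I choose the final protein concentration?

Most people would titrate protein in that physiological buffer, but expect both duplexes to bind almost equally. Tandem domains probably strengthen nonspecific electrostatic binding, which hides the methylation preference until salt suppresses it.

Start instead at 400 mM NaCl and 1.5 µM protein, with 10–20 nM duplex in 20 mM HEPES, pH 7.4, and 0.5 mM each of EDTA and DTT.

Results differ between labs, so check your own pair. Titrate both duplexes at 150, 300 and 400 mM NaCl, going to several micromolar protein because salt weakens binding. Fit both dissociation constants, and choose a salt level where their ratio is large and the fully methylated duplex still nears saturation. Set the protein near √(Kweak × Ktight). Then read mixtures of 0–100% product after 10–15 minutes to confirm linearity.

Salt inhibits DNMT1, so begin with NaCl-free enzyme reactions. To reach the starting detection conditions, add an equal volume of 3 µM fusion protein in 800 mM NaCl.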